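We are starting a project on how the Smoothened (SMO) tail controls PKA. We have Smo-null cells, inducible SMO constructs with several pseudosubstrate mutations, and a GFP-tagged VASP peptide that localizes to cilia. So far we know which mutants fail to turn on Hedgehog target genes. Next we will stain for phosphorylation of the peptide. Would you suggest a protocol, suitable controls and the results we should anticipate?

Write down your expectations for transcription and for the reporter separately. Assuming that every inactive mutant leaves phosphorylation high can overestimate its signal by roughly the full null-to-rescue difference.

With agonist, null cells should have a high signal and no Gli1 induction, while wild type should have a low signal and induce Gli1. Expect W622A/R632A/R633A (WRR) to give a low signal without inducing Gli1. Expect A635S to lack induction too, but to suppress less well. That substitution is intended to make the pseudosubstrate a real substrate that PKA can release.

1. Include null, wild-type and A635S cells in each experiment. A635S is your impaired-suppression reference, even if it falls short of the null signal.
2. Confirm similar amounts of SMO in cilia, as overexpression may disguise partial defects.
3. Incubate with 100 nM SAG for 24 hours, reserving companion cultures for Gli1 mRNA.
4. Add forskolin for 15 minutes before fixation. Begin at 100 nM, titrate to an intermediate response, and establish that H89 prevents it.
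5. Draw ciliary masks from summed GFP stacks and dilate them by around ten pixels. Correct each channel's ciliary mean by subtracting its ring mean, then compare phospho-VASP/GFP across biological replicate means.
6. Retest mutants that still suppress after 16 hours in 100 ng/mL pertussis toxin, which should abolish suppression by an SSTR3 control. Continued suppression, as expected for WRR, argues against Gαi/o compensation.
7. Present both readouts, especially when they conflict.

A mutant with a low signal and no transcription might retain inhibitory activity, have a defect the reporter misses, or fail at another step. The stain alone cannot decide among these. The evidence is narrow and labs have not all seen the same pattern, so validate WRR and A635S at your own expression levels first.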